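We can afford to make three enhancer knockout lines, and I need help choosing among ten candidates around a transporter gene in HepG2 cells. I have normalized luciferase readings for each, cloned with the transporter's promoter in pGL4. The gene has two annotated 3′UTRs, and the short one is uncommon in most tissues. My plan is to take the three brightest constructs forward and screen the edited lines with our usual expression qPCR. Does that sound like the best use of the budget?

Ranking by brightness in a standard vector is the usual approach, but it selects only for transcriptional effects. The SV40 polyadenylation site in pGL4 works almost perfectly, so a candidate that boosts mRNA by aiding cleavage at your gene's probably weak proximal site could rank last. Such processing effects can be severalfold, enough to reorder a shortlist.

Before editing, make a second version of every plasmid, including the promoter-only control. Remove the SV40 site and insert about 100 base pairs covering the proximal site with its flanking processing signals. Run both sets side by side at matched molarity.

For each candidate, calculate fold change over the corresponding control, calling it S for SV40 and P for proximal. Rank net output by P, and use P/S to flag processing candidates, distrusting those where S merely fell. This behavior is documented for very few enhancers, so require reduced read-through by qPCR before spending a knockout on one.

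Screen the resulting lines for long-isoform and total mRNA, both resting and with the relevant transcription factors activated. Your usual qPCR could miss a switch, and a reporter gain does not guarantee more transporter protein.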